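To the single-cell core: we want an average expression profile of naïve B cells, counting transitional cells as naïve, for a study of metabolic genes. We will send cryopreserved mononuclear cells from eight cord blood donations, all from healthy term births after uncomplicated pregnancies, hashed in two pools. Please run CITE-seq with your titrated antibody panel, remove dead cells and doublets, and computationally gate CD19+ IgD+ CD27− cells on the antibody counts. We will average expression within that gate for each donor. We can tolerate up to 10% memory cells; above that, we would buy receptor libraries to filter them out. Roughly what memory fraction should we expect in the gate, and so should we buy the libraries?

The possible weakness of this gate is that absence of CD27 does not prove a B cell is naïve. Adults carry CD27-negative memory cells, some of which retain IgD, though findings on how many fall within this gate are mixed across labs. Those populations, however, accumulate largely through antigen exposure, and these samples come from healthy term newborns. Their B cells are overwhelmingly transitional and naïve, and the gate removes most of the few memory-like cells present. Congenital infection could change that, but nothing in the donor histories suggests it.

Maternal blood is another conceivable source. It normally contributes only a small fraction of a cord collection, and most maternal memory cells would fail the gate by expressing CD27 or lacking IgD. Reaching 10% by that route is implausible. The abundance of transitional cells would matter under a stricter definition, particularly for metabolic genes, but the investigators explicitly count them as naïve.

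On the technical side, antibody counts have background, and weak CD27 staining can misclassify positive cells. With a titrated panel and so few memory cells available to misclassify, the resulting error is small. Hashing and doublet removal limit mixed profiles, while freezing would have to favour memory cells enormously to bring them near the threshold.

Receptor sequencing would also have little to act on. It identifies memory through somatic mutation and class switching, both of which should be rare in IgD-positive cord cells. Any unmutated, unswitched memory cells would escape that filter anyway, so the donor averages would barely move.

Expect roughly 1% memory cells or fewer, and at most a few percent in any donor. This is an estimate from the biology, but I am highly confident the fraction is below your 10% limit. Proceed with the gate as proposed and do not buy the receptor libraries.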